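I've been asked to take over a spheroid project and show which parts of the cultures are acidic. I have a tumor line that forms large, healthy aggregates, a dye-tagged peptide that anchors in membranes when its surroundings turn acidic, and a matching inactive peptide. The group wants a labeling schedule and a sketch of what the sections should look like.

My first sketch would have faded inward, because sticky peptides penetrate poorly. But I also have to consider what stays. Once pH-low insertion peptide (pHLIP) inserts, it seems to be retained, and a day of accumulation can reverse that picture. I'll draw a moderate rim, a valley at about 50-100 µm, and a core that far outshines both.

That expectation applies to variant 3 at 2 µM for 24 hours, so I'll check the vial and use those conditions. I need intact spheroids of roughly 500 µm or more with little necrosis, and a parallel batch for non-inserting K-pHLIP. After washing and fixing in 4% paraformaldehyde, I'll take 5 µm equatorial cryosections and plot background-corrected brightness in 20 µm steps.

Where both peptides stain the edge, I'll read adsorption. Where only pHLIP climbs past the valley, I'll mark acidity, without quoting a pH. The evidence covers one colorectal line, so mine could differ. If my center stays dark, I'll vary exposure time and size to tell delivery problems from weak acidification.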